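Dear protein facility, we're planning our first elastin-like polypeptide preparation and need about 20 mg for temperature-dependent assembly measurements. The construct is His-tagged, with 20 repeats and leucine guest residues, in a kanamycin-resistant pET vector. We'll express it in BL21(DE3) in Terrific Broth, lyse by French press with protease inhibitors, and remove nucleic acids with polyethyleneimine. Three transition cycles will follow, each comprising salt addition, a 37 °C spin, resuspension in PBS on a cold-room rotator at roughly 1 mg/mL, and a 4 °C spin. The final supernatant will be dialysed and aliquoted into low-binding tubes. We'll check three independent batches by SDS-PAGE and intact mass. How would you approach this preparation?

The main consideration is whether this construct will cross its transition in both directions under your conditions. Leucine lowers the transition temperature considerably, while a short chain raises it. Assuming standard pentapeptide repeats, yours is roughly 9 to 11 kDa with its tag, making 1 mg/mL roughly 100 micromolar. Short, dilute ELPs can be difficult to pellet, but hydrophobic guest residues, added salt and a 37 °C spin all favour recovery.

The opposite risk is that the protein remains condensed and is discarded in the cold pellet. Cold PBS should put a chain this short below its assembly temperature, but is that enough to dissolve a pellet that has already formed? Nothing in your plan tests this before the insoluble material is thrown away, and analysing the final supernatant would not explain a poor yield.

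Theory would favour easy reversal. Limited experimental evidence on short leucine ELPs points to something that does not follow from it: chains of about 20 repeats can remain aggregated far below the temperature at which they assembled, although longer ones redissolve. Above roughly 0.4 mg/mL this can defeat ordinary cycling, so rotating at 1 mg/mL could lose product in all three cold spins. Not every laboratory sees this, so check your own construct.

I would warm only long enough to aggregate and pellet the protein, then chill it immediately and bath sonicate the resuspension on ice, starting with 30 minutes. Before each cold spin, trial a small portion and compare pellet with supernatant by SDS-PAGE. If product still pellets, add cold buffer and sonicate again before committing the batch.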